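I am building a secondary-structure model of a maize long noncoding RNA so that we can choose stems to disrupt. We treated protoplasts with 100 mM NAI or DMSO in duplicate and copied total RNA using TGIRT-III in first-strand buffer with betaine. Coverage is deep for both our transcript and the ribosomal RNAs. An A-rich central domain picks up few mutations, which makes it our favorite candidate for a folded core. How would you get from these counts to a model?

Hold off on ordering mutants of that domain, because it could be quiet even if it is single-stranded. Adenine usually gives generous SHAPE signal, but your combination of NAI and TGIRT-III can leave it with a smaller mutation increase than any other base. Folding software given jointly normalized values would then favor pairing those adenines.

I would work in this order.

1. Discard sites with fewer than 1,000 reads in either the treated or the DMSO library. For the rest, define the signal as treated rate minus DMSO rate.
2. Split the unscaled data by base and inspect the cumulative distributions of both rates. Express mean adenine signal as a fraction of the mean for the remaining bases, and confirm that the duplicates match. Provisionally expect A to come last, with no prediction about the others.
3. Use your ribosomal RNAs as the answer key. Select accessible nucleotides known to be unpaired and compare A with C, G and U. If even these adenines are faint, faint adenines in your domain do not establish a core.
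4. Check whether ribosomal adenines retain any contrast between paired and unpaired states. With a clear contrast, base-by-base normalization is worth trying. Without one, fold with adenines unconstrained, because multiplication cannot recover information from noise. Carry a correction over to your transcript only if it reproduces the known ribosomal structure better.
5. Compare the central domain with its flanks in 50-nucleotide windows, then recalculate using only C, G and U. Averaging alone will not rescue an A-rich window from the bias. If the other bases are quiet too, you have better grounds for targeting the domain. If they are reactive, it may well be open.

Support for the adenine deficit is narrow, although it comes from conditions like yours. Its cause and typical size are unsettled, and the adjustments are unproven, which is why the ribosomal check should decide what you use.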